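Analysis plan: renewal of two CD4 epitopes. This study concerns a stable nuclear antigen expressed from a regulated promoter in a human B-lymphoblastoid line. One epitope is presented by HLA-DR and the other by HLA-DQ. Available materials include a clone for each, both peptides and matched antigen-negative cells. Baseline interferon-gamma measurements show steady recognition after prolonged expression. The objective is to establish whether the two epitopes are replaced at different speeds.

Replenishment should be measured by acid stripping steadily presenting cells and following their recovery. Timing from promoter activation would include protein accumulation, potentially adding days and obscuring any difference.

PBS-washed cells will spend 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1. This extended exposure can abolish class II recognition, despite its reputed resistance to short washes. After neutralisation in complete medium and repeated washing, cells will be recultured beside unstripped controls. Both will be sampled at 0, 4, 8, 24, 48, 72 and 120 hours, fixed in 1% paraformaldehyde and quenched in 0.2 M glycine, each for 10 minutes, then washed.

The endpoint for each clone will be (stripped − background)/(unstripped − background), using 18-hour interferon-gamma release and antigen-negative background. Peptide titrations must show unsaturated responses.

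Evidence is limited, particularly for HLA-DQ. Curves will therefore be compared only if both begin near zero, cells remain viable and peptide restores stimulation. Incomplete stripping will prompt an adjusted exposure. Conclusions will concern recognition rather than physical peptide counts.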